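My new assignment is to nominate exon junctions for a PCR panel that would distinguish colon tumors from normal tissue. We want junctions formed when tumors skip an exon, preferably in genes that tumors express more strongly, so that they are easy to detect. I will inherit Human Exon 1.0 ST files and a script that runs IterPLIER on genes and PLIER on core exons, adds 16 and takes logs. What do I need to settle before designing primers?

Skipped exons in up-regulated genes are exactly what this script produces spuriously. It calls about 90% of significant exons in such genes skipped, and about 95% in down-regulated genes included. I would get a long, attractive list and then design primers against junctions that tumors may never favor.

Could I just be stricter? No, the skew persists at p < 0.001 and after dim genes and exons are dropped. I need to change the summarization, so I will run RMA for both genes and exons and take its log2 values as they come, with no 16 added.

Next I will calculate exon change minus gene change and correlate that index with gene change. The old script gives around -0.4 to -0.6, and I want to be within about 0.1 of zero. I also want reasonably even skipped and included counts in both rising and falling genes.

My list may shrink, and I have no evidence that RMA is better at judging any single exon. I will nominate from the RMA results and admit a junction to the panel only after RT-PCR across the flanking exons confirms the shift.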